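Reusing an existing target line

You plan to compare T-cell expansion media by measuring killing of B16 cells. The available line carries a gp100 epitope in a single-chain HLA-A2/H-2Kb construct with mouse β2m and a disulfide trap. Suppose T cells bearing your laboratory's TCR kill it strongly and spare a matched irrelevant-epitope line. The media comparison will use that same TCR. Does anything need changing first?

No change is needed. Hybrid trimers with mouse β2m and a disulfide trap or Y84A do fail with NY-ESO-1 on B16, where T cells ignore them despite killing peptide-pulsed targets. That is the reason to start new builds with the human β2m leader, human β2m, native Y84 and H74L. Here, strong killing with the irrelevant control spared already demonstrates that your TCR recognizes your construct. Keep the existing line, include the matched control on each plate and go ahead with the media comparison.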